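Comparing mRNA with protein is meant to reveal the level at which bacteria regulate a gene. In young cultures, however, stable proteins left over from the overnight inoculum may inflate the control, so that real induction appears to stop at the mRNA.

A heat-shock assay in nematodes has a related weakness. Worms reared at 20°C form large stress granules in the gonad core, while those reared at 24°C seldom do, possibly through acclimation. Both readouts depend on life before the test.

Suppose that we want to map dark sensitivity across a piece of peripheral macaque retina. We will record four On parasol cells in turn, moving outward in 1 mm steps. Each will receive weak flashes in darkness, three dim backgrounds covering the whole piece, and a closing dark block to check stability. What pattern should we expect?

Position is here entangled with prior treatment. One cell's backgrounds become the next cell's inoculum or rearing temperature. Darkness suppresses weak responses in this circuit, and exposure appears to reduce that suppression. Later cells may therefore seem more sensitive, suggesting a spatial difference that does not exist.

Because dark gain is nonlinear, just below peak and dependent on earlier light even without appreciable bleaching, the closing check is unreliable too. Use a fresh piece for each position, and take dark responses first, at several flash strengths. Then monitor drift with fixed flashes on about 0.05 isomerizations per rod per second, presented immediately and after every background.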